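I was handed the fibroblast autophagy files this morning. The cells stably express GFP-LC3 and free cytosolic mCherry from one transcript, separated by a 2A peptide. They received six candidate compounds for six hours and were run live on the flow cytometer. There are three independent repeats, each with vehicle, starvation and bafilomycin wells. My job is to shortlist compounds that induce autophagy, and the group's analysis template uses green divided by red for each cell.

My first question is whether the denominator travels with LC3. With tandem mCherry-GFP-LC3 it does, so red can be degraded almost as fast as green disappears over six hours, and division can erase real flux. With that construct I would score the two losses separately and correct each against identically treated mCherry-GFP cells without LC3.

Here mCherry is a separate cytosolic protein. LC3 does not carry it into autophagosomes, and bulk uptake of cytosol should remove comparatively little in this time. The cause of the shared loss is absent, so I will keep the template. Dividing by a protein made from the same transcript also helps correct for differences in expression.

1. I will gate viable single cells with red fluorescence clearly above background, using the same gates and compensation throughout. I will avoid gating on green, which could discard the strongest responders.
2. I will glance at the red medians for each treatment. Reports on reference stability are mixed, and any compound might affect fluorescence, so this is worth checking in our own files.
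3. I will calculate GFP/mCherry per cell, take each well's median, and divide by the same-plate vehicle value. Lower values will indicate greater loss of GFP-LC3 signal.
4. I will check that starvation lowers the ratio and that bafilomycin A1 opposes the loss of green.
5. I will set the cutoff from vehicle variation across the three repeats, and shortlist compounds that consistently fall below it.
6. I will request a dose series for those compounds, followed by LC3 immunoblots with and without bafilomycin, before calling any of them confirmed inducers.

The follow-up samples should also be run live, so that their lysosomes stay acidic. I will record the construct beside the results, because it is the reason red is a suitable reference here.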